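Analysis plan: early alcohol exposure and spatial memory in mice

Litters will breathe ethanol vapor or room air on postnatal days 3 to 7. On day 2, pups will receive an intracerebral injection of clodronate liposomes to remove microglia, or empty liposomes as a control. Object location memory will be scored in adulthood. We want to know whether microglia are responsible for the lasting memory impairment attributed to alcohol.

We will add saline-injected and uninjected pups under both ethanol and air. Microglia engulf empty liposomes, and anesthesia and injection are further challenges. If alcohol harms memory only alongside these, clodronate could prevent a deficit that our own procedure helped produce. The liposome groups alone cannot reveal this.

For each treatment and sex, we will calculate the ethanol mean minus the air mean, accounting for litter. We will then compare these effects through interaction contrasts with confidence intervals. Similar deficits in uninjected, saline and empty-liposome mice that shrink with clodronate will support a microglial role in the effect of alcohol itself. A deficit confined to empty liposomes will suggest a vehicle interaction. One shared with saline but absent in uninjected mice will implicate the procedure.

Extra pups will provide the percentage of unbranched microglia 24 hours after saline or empty liposomes, with a shift either way counting. We will also check how long depletion lasts and whether it impairs air-exposed mice. The concern rests on thin evidence in rats, so these controls will test whether it applies here.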